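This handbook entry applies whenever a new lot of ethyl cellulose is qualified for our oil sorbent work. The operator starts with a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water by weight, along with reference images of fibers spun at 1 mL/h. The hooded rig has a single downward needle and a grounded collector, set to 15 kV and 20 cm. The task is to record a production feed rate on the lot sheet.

1. Screen all the way to 150 mL/h, pump permitting, via 1, 10, 30, 60, and 100. Stopping at the instability near 10 hides the steady range at 100–150.
2. Keep spinning when the cone recedes into the needle, because this accompanies stable jetting.
3. Image the fast samples instead of presuming they landed wet. They should show porous, beadless microfibers that are more uniform than the reference.
4. Record the highest rate that reproducibly jets steadily and gives such fibers, since the window has been established for only one formulation and rig.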